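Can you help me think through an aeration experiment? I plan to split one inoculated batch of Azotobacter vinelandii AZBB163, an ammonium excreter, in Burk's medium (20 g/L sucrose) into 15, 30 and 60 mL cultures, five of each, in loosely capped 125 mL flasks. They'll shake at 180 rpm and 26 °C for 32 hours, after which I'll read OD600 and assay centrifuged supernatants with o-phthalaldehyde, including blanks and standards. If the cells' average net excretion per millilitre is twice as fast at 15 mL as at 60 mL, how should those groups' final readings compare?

The supernatant assay measures concentration, and the proposed rate is already expressed per millilitre. Over the same 32 hours, twice the average net rate therefore adds twice the concentration, regardless of culture volume. Any ammonium carried over with the inoculum adds equally to both groups, so a time-zero sample allows it to be subtracted.

The shallower cultures could lose proportionally more water or ammonia. Evaporation from a loosely capped flask at 26 °C is probably a few tenths of a millilitre over this period, which would concentrate a 15 mL culture by roughly 1 to 3% and a 60 mL culture by less. Near pH 7, under 1% of the ammonium is present as free ammonia, which is itself very soluble, so escape past the cap should also be small. Erasing a twofold difference would require losing about half the product, which is implausible without marked alkalinity and strong ventilation. Final flask weights and pH would confirm both points.

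The assay could also compress the difference if the samples exceed its linear range, since this strain can accumulate millimolar ammonium. Dilution into the range of standards prepared in Burk's medium deals with that. O-phthalaldehyde can respond to amino compounds as well, but these should be minor beside the ammonium in a cleared supernatant from an active excreter in defined medium.

The 15 mL cultures should therefore give about twice the blank-corrected ammonium concentration of the 60 mL cultures, after subtracting any starting ammonium. Their total ammonium per flask will be about half as much, because they have a quarter of the volume. OD600 need not show the same ratio, since better aeration could increase cell density, excretion per cell or both.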